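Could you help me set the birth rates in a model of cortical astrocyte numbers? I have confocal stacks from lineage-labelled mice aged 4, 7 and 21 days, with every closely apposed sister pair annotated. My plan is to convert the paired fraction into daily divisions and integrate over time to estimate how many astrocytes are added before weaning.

Fit your birth rates to EdU measurements at each age, supported by Ki67 and clone sizes. Close pairs hold about 20% of labelled astrocytes at all three ages, even though division has nearly ceased by day 21. Sisters move apart less as the cortex matures, so your conversion would count old pairs as new births and greatly inflate late production. If the model needs pairs, give them a separate, declining separation rate. That slowing is inferred from fixed tissue, so check sister spacing 24 and 48 hours after EdU, collecting on days 4 and 7.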